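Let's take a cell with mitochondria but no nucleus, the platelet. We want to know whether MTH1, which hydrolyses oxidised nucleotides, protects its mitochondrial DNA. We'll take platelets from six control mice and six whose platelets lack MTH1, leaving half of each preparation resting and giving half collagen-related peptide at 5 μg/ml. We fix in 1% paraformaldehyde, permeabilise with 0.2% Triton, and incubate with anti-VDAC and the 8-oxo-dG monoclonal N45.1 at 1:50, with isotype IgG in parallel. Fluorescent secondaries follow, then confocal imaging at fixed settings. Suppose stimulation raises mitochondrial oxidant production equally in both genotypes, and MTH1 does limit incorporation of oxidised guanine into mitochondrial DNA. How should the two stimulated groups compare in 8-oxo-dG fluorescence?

We should see more 8-oxo-dG fluorescence in the stimulated platelets that lack MTH1 than in the stimulated controls, with the extra signal overlapping the VDAC-positive mitochondria.

Equal oxidant production means that both genotypes oxidise their nucleotide pools at about the same rate. What differs is the disposal of the products. In controls, MTH1 hydrolyses 8-oxo-dGTP to the monophosphate, which the mitochondrial polymerase cannot use. Without the enzyme, more of the triphosphate survives and enters the DNA. Guanine already in DNA can also be oxidised directly, and MTH1 does not prevent that, so we should expect some signal in the controls too. With no nucleus present, we have no nuclear staining to separate from it.

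We might wonder whether the antibody is also reporting oxidised RNA, since platelets contain RNA and the isotype control would not reveal such binding. To erase or reverse the difference, RNA would have to dominate the signal or be more heavily oxidised in the controls. However, N45.1 strongly prefers the deoxynucleoside to its ribose counterpart, and measuring within the VDAC-positive regions excludes much of the cytosolic RNA. Both groups also face the same oxidant load, so direct RNA oxidation should add a similar background to each. That could shrink the fold difference, but would leave the order intact. Any effect of losing MTH1 on oxidised ribonucleotides would push the same way as its effect on DNA.

We therefore compare background-subtracted mitochondrial fluorescence, treating each mouse as one replicate, for six per genotype. The resting halves tell us how much of the gap was present beforehand and how much stimulation added. Its size will depend on how much DNA synthesis takes place, so we cannot assign a fold change, but the MTH1-deficient platelets should be the brighter group.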